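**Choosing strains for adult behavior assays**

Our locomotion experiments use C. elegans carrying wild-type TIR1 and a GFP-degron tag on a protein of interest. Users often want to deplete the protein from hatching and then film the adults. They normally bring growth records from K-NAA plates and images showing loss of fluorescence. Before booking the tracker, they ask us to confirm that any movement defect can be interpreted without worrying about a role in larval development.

The usual approach is to approve any strain that loses GFP and matures on K-NAA, but this can conceal a developmental role. The same strain may arrest on IAA, and fluorescence cannot predict which auxin will have more effect.

1. Grow each strain separately on 4 mM IAA and 4 mM K-NAA. This matters most, because neither is reliably stronger and the frequency of disagreement is unknown.
2. Include matched ethanol and plain plates, and run the TIR1-only parent throughout, to expose solvent effects or toxicity.
3. Stage at least 100 synchronized worms per condition daily for four days to distinguish delay from arrest. Examine gonads, because adults can still be abnormal.
4. Image several tissues after at least two hours, since remaining or unmeasurable GFP makes normal growth uninformative.
5. Approve the booking only if both auxins give verified depletion and normal development. Support crucial cases with a null allele, as undetectable protein may still function.
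6. If either auxin reproducibly causes arrest with healthy controls, record a larval requirement and begin depletion in adults instead.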